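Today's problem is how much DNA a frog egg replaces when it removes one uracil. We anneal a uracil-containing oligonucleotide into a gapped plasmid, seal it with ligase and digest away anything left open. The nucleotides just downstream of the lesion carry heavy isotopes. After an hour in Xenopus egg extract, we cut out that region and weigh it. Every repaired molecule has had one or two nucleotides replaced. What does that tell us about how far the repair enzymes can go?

It tells us little so far, because ligase leaves circles relaxed, and in this extract relaxed DNA largely hides patches beyond two nucleotides. With negative supercoils, expect longer patches to become the majority. So split your preparation. Give half gyrase and ATP for about three hours at 37°C, mock-treat the rest, and phenol-extract and precipitate both. Confirm supercoiling on an intercalator-free gel, then assay them together. Don't count on the extract's topoisomerases to erase the difference. The evidence is limited and the mechanism unproven, so run both forms and report each separately.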